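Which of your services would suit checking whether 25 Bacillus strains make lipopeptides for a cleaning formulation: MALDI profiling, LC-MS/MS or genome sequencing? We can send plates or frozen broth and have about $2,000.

MALDI profiling is the best fit for all 25 strains, with any remaining money spent on LC-MS/MS of the best three or so. MALDI quickly shows which strains make the surfactin, iturin and fengycin families. Your budget works out at $80 per strain, so I would aim for about $1,200 on screening and $800 on follow-up, subject to a quote.

LC-MS/MS confirms the assignments and, with a standard, measures concentration, which MALDI peak heights don't do reliably. It would be the better first step if you already knew that the strains were producers and needed yields. A strain can carry the genes yet make no detectable lipopeptide, so save sequencing for checking the identity and toxin genes of your final candidate, especially if the product will contain live spores.

Frozen broth is the more useful sample, because you will presumably manufacture in liquid culture. Grow all the strains alike, for example in Landy medium at 30 °C and 180 rpm for 48 to 72 hours. Spin out the cells and freeze two 2 mL portions of each supernatant, so that the follow-up needs no second shipment. If any strains could be B. pumilus, freeze their pellets too for surface extraction, because its pumilacidins stay mainly on the cells and can be missed in supernatant. Send them on dry ice with uninoculated medium and, if you have one, a known producer (a type strain isn't necessarily one). Avoid Tween and antifoam, which can swamp the spectra, and let foam collapse before sampling because lipopeptides collect in it. Plates are fine for a simple yes or no, but predict production in broth less well.

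Before shipping, try an oil spreading test. Put 10 µL of supernatant onto a thin oil film on water in a Petri dish and measure the clear zone. Strains with large zones and a surfactin or lichenysin signal are your best cleaning candidates, while iturins and fengycins are mainly of antifungal interest. Retest the leaders at your formulation's pH and water hardness, since surfactin precipitates in acid.

When requesting the quote, ask for 25 profiles plus controls and any pellet extracts, and three LC-MS/MS runs with surfactin quantification, including sample preparation.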